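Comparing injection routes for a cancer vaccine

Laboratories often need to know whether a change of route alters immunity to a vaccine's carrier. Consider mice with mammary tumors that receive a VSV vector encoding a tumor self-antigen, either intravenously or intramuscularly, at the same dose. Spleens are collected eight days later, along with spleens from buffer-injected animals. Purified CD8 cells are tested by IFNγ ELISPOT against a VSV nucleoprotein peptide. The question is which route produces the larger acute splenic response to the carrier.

The right harvest date depends on which T cells are being counted. Responses to a vector-encoded tumor self-antigen can develop slowly, especially when pooling reduces the dose of each vector. Although evidence for this delay is limited, it justifies testing around day 30 before rejecting such an antigen.

Here, however, the stimulating peptide comes from the virus itself. Antiviral CD8 responses ordinarily peak around days 7-10, so the day 8 harvest suits the question. Waiting a month would measure what remains after contraction.

The analysis therefore proceeds in the standard way. Confirm that wells are countable and that buffer-injected animals show little response. Average the replicate wells for each mouse, then calculate net spots per million as (peptide spots − unstimulated spots) × 10^6 / CD8 cells plated. Compare routes with the mouse as the experimental unit, and report the difference with a confidence interval. The conclusion applies to acute immunity against the carrier, and no additional cohort is needed to reach it.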